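When does a negative result become believable? Consider an enzyme whose subunits refold with the help of a chaperone. The chaperone keeps rebinding them and postpones their assembly, so initial rates suggest that little enzyme has recovered. Ten minutes later, the reaction may still be gathering speed.

Heme binding by a TANGO2-family protein can be slower still. Without a reducing agent, its spectral signature may take hours to emerge, possibly because the protein favours reduced heme. The chemistry differs, but both measurements can end before a competent sample has responded.

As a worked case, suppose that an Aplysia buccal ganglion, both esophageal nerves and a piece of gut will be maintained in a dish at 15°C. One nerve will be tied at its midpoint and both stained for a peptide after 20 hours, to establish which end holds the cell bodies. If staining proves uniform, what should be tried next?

The stopping time presumes a rapid response, and so cannot separate "never" from "not yet". Twenty hours corresponds to the initial rate or the early scan, and uniform staining might be misread as an equal supply of axons from both ends. Unlike a cuvette, however, a fixed nerve cannot be followed further, so each interval needs its own preparations.

Extend the incubation first. In living Aplysia at this temperature, the one peptide characterised shows no change at one day, variable change at two, and fading on the disconnected side at three. Degeneration is the probable cause, and accumulation may be absent altogether. Timing in a dish is unknown, so fix preparations at 72, 96 and 120 hours. Look for one segment to fade relative to the untied nerve cultured beside it.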